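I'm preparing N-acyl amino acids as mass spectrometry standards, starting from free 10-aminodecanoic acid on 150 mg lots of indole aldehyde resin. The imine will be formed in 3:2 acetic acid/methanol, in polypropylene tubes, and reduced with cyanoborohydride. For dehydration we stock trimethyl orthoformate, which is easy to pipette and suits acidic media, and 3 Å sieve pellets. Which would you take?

Your two options remove water in different ways, one by reacting with it and the other by trapping it in pores too small for the reactants. Whenever a helper works through its own reactivity, tolerating the solvent is only part of the test. It must also leave the substrates alone, or it may cost more product than it gains.

Orthoformate could conceivably attack your amine or convert the bound aldehyde into its acetal. Nobody has established whether either is responsible, but on this resin, in this solvent, it delivers only about a third as much anchored amino acid. The evidence for that ratio is limited, yet choosing the convenient liquid would probably sacrifice most of each standard before you had even acylated it.

Take the sieves, despite the acid, and use plenty. For each lot, put 5 g of pellets with the resin in 5 mL of anhydrous methanol, then add 20 equivalents of amino acid fully dissolved in 7.5 mL of glacial acetic acid. No salt or ester is needed. After 18 hours of horizontal shaking at 37 °C, pour the suspension off the pellets and reuse its liquid to flush out trapped resin. Reduce the sieve-free suspension with 30 equivalents of NaBH3CN for 18 hours at room temperature, venting it in a fume hood and collecting the liquids as cyanide waste.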